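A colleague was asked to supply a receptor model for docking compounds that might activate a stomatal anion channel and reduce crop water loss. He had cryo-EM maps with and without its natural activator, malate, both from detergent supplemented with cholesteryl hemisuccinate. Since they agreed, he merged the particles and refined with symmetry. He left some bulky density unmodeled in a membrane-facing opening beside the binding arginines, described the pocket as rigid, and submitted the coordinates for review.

Maps like these can arise when the same competitor occupies both samples. Cholesteryl hemisuccinate (CHS) collects in micelles, where its sterol can enter a side opening and its succinate can take a malate site despite excess ligand. The channel apparently stays plugged with lipid. Agreement therefore does not establish rigidity, and this screen could select compounds that fit a blocked state.

Docking should wait. He should unmerge the data and try fitting CHS into the unmodeled density. Above all, he should repeat the purification with CHS excluded from extraction onward, then image it with and without malate under otherwise unchanged conditions. Each dataset needs equally careful classification around the pore and side openings, with symmetry off.

If an unplugged, malate-bound class emerges, it is the better candidate receptor. Its contacts should be checked by mutagenesis and patch clamp, and its permeation by simulation under voltage.

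This mechanism has been inferred for just one channel. Should the new maps match the old, he should seek the activated model in bilayers under voltage.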